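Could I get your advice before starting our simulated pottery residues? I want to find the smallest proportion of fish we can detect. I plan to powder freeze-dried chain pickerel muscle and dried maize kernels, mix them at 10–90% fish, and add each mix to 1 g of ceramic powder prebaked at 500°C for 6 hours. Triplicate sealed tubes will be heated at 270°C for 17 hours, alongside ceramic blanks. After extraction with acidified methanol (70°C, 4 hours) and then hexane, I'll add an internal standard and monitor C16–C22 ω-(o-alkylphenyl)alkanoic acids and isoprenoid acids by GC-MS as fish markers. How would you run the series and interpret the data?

These alkylphenyl acids form when unsaturated fatty acids cyclise on heated ceramic, and they keep their parent chain length. Maize is rich in C18 precursors, so it will yield C18 products by itself. The C20 and C22 products come from the long-chain polyunsaturates in fish, making those your useful markers, supported by isoprenoid acids.

Your heating conditions should generate them. Pickerel is lean, but its lipid is rich in those precursors, so I suspect even 10% fish will be positive. That would only tell you the limit lies at or below your lowest mix.

I would therefore add 0.1, 0.5, 1, 2 and 5% fish, plus pure maize and pure fish, keeping the total food mass constant. Monitor m/z 105, confirming the C20 and C22 methyl esters at m/z 318 and 346. Score isoprenoids separately, since they may be weak in freshwater fish.

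Report the lowest proportion at which all three replicates show confirmed C20 products clearly above pure maize and blanks. That limit applies to fresh laboratory residues, as burial will probably raise it.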